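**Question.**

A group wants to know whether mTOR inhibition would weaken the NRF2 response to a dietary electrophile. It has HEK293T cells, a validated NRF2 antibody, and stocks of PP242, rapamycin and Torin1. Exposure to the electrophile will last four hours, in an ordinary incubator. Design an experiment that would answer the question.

**Model answer.** The aim concerns a target, but the available tools are compounds. Any compound may alter the outcome through additional processes, whose effects are then mistaken for the target's. For example, prolonged treatment with a drug used to measure cellular recycling can change reporter counts in mutants that cannot recycle at all, possibly through side effects.

Picking one inhibitor here could likewise make mTOR seem essential because something else had lowered NRF2.

Specifically, PP242 can prevent induction in HEK293T while Torin1, rapamycin and starvation permit it. The block is probably off-target, and NRF2's instability does not show that mTORC1 is required. Other laboratories' findings are mixed, so this must be tested with the electrophile in question.

I would compare vehicle, PP242, Torin1 (250 nM), rapamycin (20–100 nM) and serum and amino acid deprivation, each with and without electrophile. I would titrate PP242 and Torin1 to equivalent phospho-S6K and phospho-4E-BP1 loss, then compare loading-normalized NRF2 increases with vehicle. Blockade by both would justify genetic tests of mTOR, whereas blockade by PP242 alone would indicate a probable off-target effect.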